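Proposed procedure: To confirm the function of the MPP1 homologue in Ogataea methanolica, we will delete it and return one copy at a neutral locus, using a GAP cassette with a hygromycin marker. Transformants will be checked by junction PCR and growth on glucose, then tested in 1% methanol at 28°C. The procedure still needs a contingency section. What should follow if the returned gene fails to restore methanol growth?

Reviewer's comments: The gene comes back under different control from the one it evolved with. Where a pathway relies on its regulator being boosted at the moment of use, steady transcription can leave the whole pathway underpowered, while the cells look healthy on any substrate that bypasses it.

Glucose is such a substrate, so neither planned check shows that Mpp1 will suffice on methanol. A failed rescue could send you hunting for an unintended mutation, or make you dismiss the correct gene.

A single GAP-driven activator copy leaves targets underexpressed, with slow methanol growth in Komagataella phaffii and none in Candida boidinii. Raising copy number can bring back growth without the native concentration response. A shortfall in O. methanolica is only suspected, so test for it:

1. Complement the deletion under the native promoter. Success would point to the GAP cassette as the problem.
2. Add strains with two and three verified GAP-driven copies.
3. Compare activator, alcohol oxidase and DAS transcripts with the native complement, before the shift and hourly for four hours.
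4. Monitor growth and formaldehyde for several days. Lingering formaldehyde suggests imbalance, while none in a culture that isn't growing suggests little methanol oxidation.
5. Select the fewest copies that reproduce control growth and clearance, or retain the native promoter if responses to methanol concentration will be studied.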